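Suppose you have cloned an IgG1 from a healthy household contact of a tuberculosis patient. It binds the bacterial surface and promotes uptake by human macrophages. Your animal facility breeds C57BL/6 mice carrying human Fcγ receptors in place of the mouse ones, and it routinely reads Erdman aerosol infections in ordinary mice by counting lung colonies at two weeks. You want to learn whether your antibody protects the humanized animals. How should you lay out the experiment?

Harvest at about day 21, and dose twice. A reasonable starting schedule is 50 μg intraperitoneally the day before infection and again ten days after it, with control antibody given on the same days.

Why abandon the facility's routine? You might think receptors cannot matter until specific IgG appears. Yet untreated humanized mice can hold fewer lung bacteria than wild-type mice at two weeks, and the gap largely closes by four. Nobody knows the mechanism. If your controls are already low, a good antibody may have little room to show itself. And you can afford the extra week, because the response against human IgG generally takes four to five weeks to rise.

Now, this advice rests on one laboratory's work with Erdman. Colony effects are possible, and day 21 is not a proven optimum. So if you have the animals, check first. Infect untreated humanized and wild-type mice in one aerosol run, and harvest seven or eight of each at two, three and four weeks. Take the earliest time when humanized counts approach wild-type counts and stand well clear of the detection limit. Any other engineered line needs its own time course.

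Next, size your groups. For 80% power, divide the humanized strain's standard deviation by the difference you want to detect, both in log10 counts, square the result and multiply by sixteen. A standard deviation of 0.6 and a difference of 0.8 would call for nine per group. A strong antibody might give a full log, but yours may give much less. Balance the sexes.

Finally, check that the controls were high enough to reveal your expected reduction, and compare anti-human titers with baseline. Keep lungs as the primary outcome, since spleens can still be negative. An empty plate means below detection, so use a model for left-censored data, such as Tobit regression.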